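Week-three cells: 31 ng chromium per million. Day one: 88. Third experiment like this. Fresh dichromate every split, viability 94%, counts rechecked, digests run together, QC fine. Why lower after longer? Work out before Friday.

The drop is probably real. In repeatedly split cultures, chromium can settle well below its day-one level despite fresh dosing. The cause isn't settled. Division dilutes the load, but at constant uptake levels wouldn't fall, so I suspect denser cultures, depleted medium, or cells adapted or selected to take up less chromate.

First I'll check my notes for density and time since dosing. Crowded flasks get less chromium per cell, and older medium may have reduced some Cr(VI) to poorly absorbed Cr(III). Measuring Cr(VI) in spent medium will show depletion.

For Friday, I'll plate naive and week-three cells in triplicate at equal density, give both the same fresh dose for three hours, and subtract unpulsed wells. Normalising to protein too will catch smaller cells.

Less gain in week-three cells supports reduced uptake. If gains match, I'll compare total cellular chromium per well after overnight washout to test efflux, and standardise future harvests at 24 hours after dosing. If I need equal burdens, I'll lower the one-day dose to match the measured week-three level.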